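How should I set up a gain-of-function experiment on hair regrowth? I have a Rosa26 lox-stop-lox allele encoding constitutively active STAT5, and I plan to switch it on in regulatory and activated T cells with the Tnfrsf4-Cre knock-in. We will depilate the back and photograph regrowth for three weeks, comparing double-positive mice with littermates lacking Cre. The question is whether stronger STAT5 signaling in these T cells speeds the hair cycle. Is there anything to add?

Use your double-positive mice as marrow donors, and measure regrowth in Cre-negative recipients. Tnfrsf4-Cre (OX40-Cre) is widely active in the epidermis and hair follicles of healthy animals. It can remove a stop cassette there just as it removes a floxed exon, so the follicles you photograph may themselves make active STAT5. Littermates lacking Cre cannot reveal which tissue is responsible.

1. Pass one Cre copy through mothers, because recombination is frequent in the male germline.
2. Test for cassette excision in sorted keratinocytes and T cells. Alleles differ in sensitivity, and negative OX40 staining does not exclude recombination.
3. Give double-positive or Cre-only marrow to irradiated, congenically marked hosts without Cre. Irradiate both groups identically, since radiation affects hair.
4. Allow eight to twelve weeks, verify chimerism and then depilate.
5. Put wild-type marrow into double-positive and control hosts to test the follicles' contribution.

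A T cell effect should travel with the marrow. If surviving host T cells might hide it, use Rag-deficient recipients. To rule out other blood lineages, transfer purified T cells in large numbers, which limits lymphopenia-driven activation.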